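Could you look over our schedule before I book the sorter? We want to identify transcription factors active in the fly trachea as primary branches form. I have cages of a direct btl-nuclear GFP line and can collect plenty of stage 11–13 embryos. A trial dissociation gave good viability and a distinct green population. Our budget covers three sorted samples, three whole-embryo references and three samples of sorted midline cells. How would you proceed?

I would spend the midline money on finding a better label. Besides trachea and midline, btl is active in amnioserosa, lateral ectoderm and endoderm. Their transcription factors would enter your list, and midline samples would not remove them. Constructs may differ and the evidence is limited, so test yours as follows.

Begin by imaging stages 11, 12 and 13 through the whole embryo at high gain, noting every green tissue.

Then collect cells through loose, medium and strict gates. By qPCR against whole embryos, measure trachealess, single-minded, a marker for each additional green tissue, and twist for unlabelled mesoderm. Read these together, because trachealess alone cannot establish purity. If twist lingers, stricter gating may help. If off-target markers keep pace with trachealess, move to another enhancer or a two-colour sort whose labels meet only in trachea, and repeat the pilot.

After sequencing, compare genes at each signal level with in situ annotations. Should enrichment stay around twofold, present the profile as reporter-positive and stain for each factor before calling it tracheal.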